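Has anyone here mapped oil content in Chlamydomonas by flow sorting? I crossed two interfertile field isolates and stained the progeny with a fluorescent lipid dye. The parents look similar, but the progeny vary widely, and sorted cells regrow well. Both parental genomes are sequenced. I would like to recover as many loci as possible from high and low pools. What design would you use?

The usual design crosses once and sorts hard, but it can miss linked alleles that push oil content in opposite directions. They are inherited together, so selection sees only their sum.

Instead, mate the progeny randomly in bulk and germinate the zygospores, then repeat, keeping large, unselected populations. Afterward, sort and sequence both 5% tails. Prioritize these meioses over repeat sorts, because recombination exposes and separates loci, whereas re-sorting mostly boosts existing peaks.

This advice comes from yeast, where labs' results are mixed. Check whether it yields more reproducible peaks than your original progeny do.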